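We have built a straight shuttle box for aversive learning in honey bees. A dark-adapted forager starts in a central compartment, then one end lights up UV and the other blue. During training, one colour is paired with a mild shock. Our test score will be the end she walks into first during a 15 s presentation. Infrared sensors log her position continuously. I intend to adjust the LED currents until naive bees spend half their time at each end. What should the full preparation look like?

The most important change is to tune the LEDs on first entries. Ignoring switches, equal time means pUV × dUV = pblue × dblue, where p is the fraction entering and d is the mean stay. If UV visits last twice as long, time balances when only a third of bees go there first. Your adjustment would then build in something resembling learned UV avoidance before any shock was given.

1. Commit to first entry and 15 s, and use the same dark adaptation and starting position throughout.
2. Show each colour alone and record what fraction of entering bees walk out again. A difference warns that entries and time will balance at different settings. Do not rely on approach speed, since a light approached quickly alone can still lose in a pair.
3. Show both colours at a wide range of intensity ratios, alternating ends. For each ratio, calculate the fraction entering UV first and the time index (tUV − tblue)/(tUV + tblue).
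4. Fit both against log ratio. Use the setting where the entry fraction is 0.5, and note how far away the time index reaches zero.
5. Choose an acceptance range, such as 0.4 to 0.6, then run fresh bees. The whole confidence interval for first entry must fit inside it.
6. Plot the fraction at each end for every second. Traces that diverge and then cross expose opposing biases.
7. If the two balance points differ, further tuning will probably just exchange biases. Try blue with green, or evaluate trained bees against the controls' actual entries and time courses.
8. Give controls every light presentation that trained bees receive, because a few brief exposures can themselves reduce preference.

Longer stays are a plausible but unproven explanation, and balancing on entry has not been validated. Steps 2 to 6 will show whether they hold in your box.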